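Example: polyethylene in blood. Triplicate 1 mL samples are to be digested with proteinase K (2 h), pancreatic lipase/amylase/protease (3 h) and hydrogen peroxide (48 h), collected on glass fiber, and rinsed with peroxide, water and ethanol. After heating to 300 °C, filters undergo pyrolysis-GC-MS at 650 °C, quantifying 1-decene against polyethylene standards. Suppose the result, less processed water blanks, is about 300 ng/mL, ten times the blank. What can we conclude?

At ten times the blank, the result appears to show polyethylene in blood. However, 1-decene also forms when fatty acyl chains pyrolyze, and water blanks contain no lipid. One millilitre of blood holds roughly 5 mg of lipid, over ten thousand times the reported polyethylene. Digestion, ethanol and heating remove much of it, but residual glycerides and fatty acid salts can persist, and a fraction of a percent could supply the whole signal. Triplicates would simply reproduce it. Distinguishing the sources requires processed plastic-free lipid controls, thorough lipid extraction and polyethylene's long-chain alkadiene pattern. For now, we have a blood-derived decene signal that establishes neither 300 ng/mL of polyethylene nor its presence.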